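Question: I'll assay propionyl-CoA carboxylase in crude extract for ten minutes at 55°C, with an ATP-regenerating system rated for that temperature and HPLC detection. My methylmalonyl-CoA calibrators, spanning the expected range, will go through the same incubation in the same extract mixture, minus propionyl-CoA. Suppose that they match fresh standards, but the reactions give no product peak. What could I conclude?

Best answer: Most people would blame ATP depletion, but your regenerating system covers that. Another concern is that the product waits in a mixture that might change it, much as antigen-coated assay beads drift in the refrigerator, probably through protein instability. Hot extracts can hydrolyse methylmalonyl-CoA as it forms, leaving free methylmalonate as the thing to measure.

That requires the thioester to be short-lived in your extract, however, and your calibrators would have survived the whole incubation. Newly made product would survive too.

Read the result in the ordinary way, then: this extract has no detectable carboxylase activity under these conditions. Keep the direct HPLC assay, and report the negative with the detection limit from your calibrators.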